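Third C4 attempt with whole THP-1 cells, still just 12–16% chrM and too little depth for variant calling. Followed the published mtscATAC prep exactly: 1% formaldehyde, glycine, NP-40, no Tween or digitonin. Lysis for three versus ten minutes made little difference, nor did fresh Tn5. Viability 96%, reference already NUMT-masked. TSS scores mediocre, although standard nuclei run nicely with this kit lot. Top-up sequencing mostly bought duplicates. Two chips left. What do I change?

I'd replace the formaldehyde with cold methanol. The published prep was developed on 10x and transfers poorly to C4, possibly because crosslinks obstruct PCR in the droplets. That fits good unfixed nuclei, low complexity and no response to lysis time or fresh Tn5. Methanol doesn't crosslink, and on C4 it can raise the chrM share severalfold and improve TSS scores.

Fix in 1 mL of precooled absolute methanol for ten minutes on ice. Spin at 300 g, wash in cold PBS, then permeabilize in your 0.1% NP-40 buffer for ten minutes on ice. Wash three times without detergent at 400 g. All spins are five minutes at 4°C.

The gain may differ in THP-1, so before using a chip, compare methanol with 0, 0.1, 0.3 and 1% formaldehyde (ten minutes, three minute lysis). Tagment about 20,000 cells each, then split. Give half the kit's droplet reagents and thermal program in a tube. Digest the rest with proteinase K and 0.2% SDS at 65°C overnight, purify, gap fill and amplify. Compare yield by qPCR, then chrM and TSS scores by shallow sequencing.

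Take whichever performs best without digestion, most likely methanol. If digestion rescues the 1% sample, release is limiting, and otherwise Tn5 access is likelier. If chrM stays low throughout, compare mitochondrial to nuclear DNA by qPCR before and after permeabilization. A drop calls for less NP-40 or fewer washes, while low starting content calls for another culture.

Run the winner on one chip, mixing in a genetically distinct line because changing fixation can increase mtDNA cross-contamination. Judge it by unique mitochondrial depth, aiming for at least 20-fold per cell. If that fails, keep the last chip and send the 1% prep to a 10x core.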